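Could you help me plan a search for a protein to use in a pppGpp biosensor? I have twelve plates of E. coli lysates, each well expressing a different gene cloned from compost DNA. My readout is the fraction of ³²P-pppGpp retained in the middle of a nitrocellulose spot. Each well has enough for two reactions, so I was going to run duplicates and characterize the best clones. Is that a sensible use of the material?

Give every well one reaction without competitor and one with 100 µM unlabeled GTP. GTP-binding proteins in lysates also capture your probe, so the selective protein you want could miss your shortlist unless their signal is suppressed. The plain reaction preserves binders of both nucleotides. Score each plate and condition separately, advance Z above 2.5 in either, and prioritize clones that persist or appear with GTP. The extra yield is uncertain, so verify those candidates as purified proteins, including against millimolar GTP if the sensor must work inside cells.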